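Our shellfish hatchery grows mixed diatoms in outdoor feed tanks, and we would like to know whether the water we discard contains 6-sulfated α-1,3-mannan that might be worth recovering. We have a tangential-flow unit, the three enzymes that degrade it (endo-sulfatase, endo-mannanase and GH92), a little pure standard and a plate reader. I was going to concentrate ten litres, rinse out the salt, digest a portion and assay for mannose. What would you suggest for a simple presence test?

Put an anion-exchange step ahead of the digest. Tangential flow will concentrate the other algal polymers as well, and the enzymes can be wholly inactive on such exudate until the mannan is enriched. A blank result from your current plan would leave the question open.

Load filtered tank water and elute with increasing NaCl. The mannan may emerge near 2 M, but with a mixed community you should acid-hydrolyse a little of each fraction to find the mannose. Perfect separation is not always needed for a presence test.

Desalt those fractions, then incubate them with 0.01–0.1 mg/mL enzymes in 10 mM MOPS at pH 7.5, plus 0.5 M NaCl and sea salts. Compare against an undigested portion using PAHBAH. You will mainly release mannose-6-sulfate, so a mannose assay would need an exo-acting sulfatase too.

Little is known about the inhibition, so test your own water by adding standard to a purified fraction and to buffer. Accept a negative only when both signals rise equally. Otherwise, clean the fraction further and repeat.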